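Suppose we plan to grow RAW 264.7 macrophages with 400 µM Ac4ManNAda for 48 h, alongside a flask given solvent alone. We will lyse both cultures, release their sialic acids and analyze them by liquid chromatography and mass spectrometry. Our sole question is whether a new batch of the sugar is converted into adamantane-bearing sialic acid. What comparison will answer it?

Work forward from how the signal arises. Cells convert the sugar into modified sialic acid, which produces an ion of predictable mass. This treatment also activates RAW 264.7 cells, which matters when the signal is tumor-cell capture, because activation and cyclodextrin binding can both contribute. Here, however, the signal identifies a molecule in a lysate. Activation cannot put adamantane on sialic acid without the very conversion being tested, so the ordinary comparison suffices. Look for the predicted mass and fragments, and conclude that conversion occurred if they appear only in the treated sample.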